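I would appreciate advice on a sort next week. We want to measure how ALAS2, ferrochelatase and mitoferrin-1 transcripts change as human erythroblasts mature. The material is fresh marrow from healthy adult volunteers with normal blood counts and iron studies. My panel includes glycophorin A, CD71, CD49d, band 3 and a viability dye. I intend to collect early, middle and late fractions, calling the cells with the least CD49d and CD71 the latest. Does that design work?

That design works. Low CD49d and CD71 can misrepresent stage when the cells themselves are short of heme or overloaded with iron. Although you are measuring genes from those pathways, your cells come straight from healthy donors with normal iron status, which is where marker staging is well established.

Keep the samples cold and process them promptly. Prepare single-stain compensation controls and fluorescence-minus-one controls, and titrate the glycophorin A antibody, since an excess clumps erythroid cells.

Gate live singlets that express glycophorin A. Add a cell-permeant DNA dye so that reticulocytes and red cells stay out of your late fraction.

Display CD49d against band 3 and draw three gates along the continuum. Early cells have high CD49d and little band 3, while late cells have low CD49d, abundant band 3 and declining CD71. Leave small gaps between gates and rerun an aliquot of each fraction to measure purity.

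Finally, compare fractions within each donor. RNA content falls during maturation, so choose reference transcripts that are stable across your fractions. You can label them early, middle and late as proposed.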